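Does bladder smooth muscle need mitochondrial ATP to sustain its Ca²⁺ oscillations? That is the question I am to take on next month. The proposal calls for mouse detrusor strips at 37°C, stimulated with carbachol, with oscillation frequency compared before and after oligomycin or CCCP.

Matching effects wouldn't settle this. In cool, K⁺-stimulated rat mesenteric arteries, oligomycin mimics CCCP's suppression by a separate mechanism, at least partly by elevating reactive oxygen species (ROS). Bladder may differ, and labs disagree even about the original effect, so my strips need their own test.

I'll cross vehicle and both inhibitors (1 µM each) with the presence or absence of 10 µM MitoTEMPO, a mitochondrial antioxidant, and track total ROS. Whatever MitoTEMPO rescues beyond its solo effect, I won't blame on ATP. For leftover inhibition, I'll run an ATP assay.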